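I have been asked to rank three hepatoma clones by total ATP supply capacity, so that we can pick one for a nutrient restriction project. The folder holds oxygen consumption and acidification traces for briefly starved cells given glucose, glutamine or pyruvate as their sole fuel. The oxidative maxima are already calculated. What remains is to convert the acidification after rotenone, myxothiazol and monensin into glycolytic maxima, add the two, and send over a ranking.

Two of those fuels provide no sugar, yet my sum would count their acid as glycolysis. These drugs can leave an unexplained signal that survives the usual corrections and makes up perhaps a quarter of a sugar-free total. That size is poorly established, so I will check each clone. I will convert its matched sugar-free readings into apparent capacities, B, and report them as fractions of its glucose value. Then I will calculate every total with and without B, within each experiment. Since subtraction assumes an unproven common background, I will only trust a ranking that holds both ways.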